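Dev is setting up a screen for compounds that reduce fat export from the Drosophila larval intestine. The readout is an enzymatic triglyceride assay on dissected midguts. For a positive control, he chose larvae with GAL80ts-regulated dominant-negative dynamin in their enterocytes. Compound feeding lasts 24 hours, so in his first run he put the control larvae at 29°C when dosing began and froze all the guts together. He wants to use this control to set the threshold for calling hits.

The positive control needs its own clock, starting about 6 hours before dissection. Guts with inhibited dynamin fill with droplets during the first 3 to 6 hours and lose much of that load by 24. One untested possibility is that lipid uptake eventually fails as well. Dev's frozen controls may thus contain no excess triglyceride, which would make a good assay look broken or produce a meaningless threshold. He should replace them as follows.

1. Map the response on the screening food, at the screening stage. Shift larvae from 18°C to 29°C and stain with Nile red after 0, 3, 6, 9, 12 and 24 hours, with driver-only larvae treated identically. This matters because the expected timing comes only from qualitative images of second instars.
2. Adopt the earliest time that gives loading like a lipophorin knockdown, or 6 hours if no pilot is possible.
3. Grow the control larvae almost to harvest stage at 18°C. Move them and their driver-only partners to prewarmed food at intervals, so that every pool has the same induction when dissected.
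4. Assay spare guts to find the triglyceride range, since images do not give a fold change. Scale the standards accordingly, including the internal standard for any mass spectrometry follow-up. Normalise to polar lipid measured in the same pools.
5. Verify droplet loading in siblings on every screening day. Where antibodies are available, confirm that lipid transfer particle has collected at enterocyte boundaries and that lipophorin distribution is unaltered. Weak loading calls for checking earlier times first.

If he needs a control that can stay induced throughout dosing, depletion of lipophorin, lipid transfer particle or microsomal triglyceride transfer protein gives lasting retention. Those blocks act for much longer, so any comparison with dynamin should cover lipid species proportions as well as totals.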